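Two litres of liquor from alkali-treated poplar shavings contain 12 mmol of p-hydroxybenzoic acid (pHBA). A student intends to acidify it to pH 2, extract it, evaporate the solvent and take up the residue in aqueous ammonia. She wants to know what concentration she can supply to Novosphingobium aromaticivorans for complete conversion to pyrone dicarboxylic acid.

A feed's ammonium comes from neutralizing every acid extracted. With P moles of pHBA and X equivalents of other acids, ammonium per pHBA is R = 1 + X/P. If pH control adds another a per pHBA, loading C gives (R + a)C ammonium. Avoiding inhibition therefore requires C below roughly 100/(R + a) mM.

Extraction at pH 2 can make R about 4, allowing only around 20 mM. To shrink X, she should extract with ethyl acetate at pH 5.5, where stronger acids presumably stay behind, and back-extract into plain water before concentrating and neutralizing. Evidence is sparse, so she should verify both conversion and an R near 1.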